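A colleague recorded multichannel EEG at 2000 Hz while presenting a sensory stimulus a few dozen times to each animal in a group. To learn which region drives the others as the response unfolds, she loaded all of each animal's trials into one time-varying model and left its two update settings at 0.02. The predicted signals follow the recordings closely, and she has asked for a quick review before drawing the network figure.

The figure should wait, because close prediction says little about whether the arrows are right. This is a joint General Linear Kalman Filter fit, which adapts quickly at the price of high variance. With the many lags needed at 2000 Hz, false connections can rival the true driver.

The main revision is to refit trial by trial, keeping the present constants and an order equal to the longest plausible delay times the sampling rate. Transform each trial's lag matrices into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000), take |A_kj|²/Σ_m|A_km|² as the flow from j to k, and average over trials and the relevant frequencies. The caption should say that these estimates peak late.

If timing is essential and the timescales are known, she could retain pooling after antialiased downsampling to 500 Hz, with a quarter of the lags. Constants near 0.001 at the full rate are a less established option that forfeits the speed advantage.

None of these values is firmly settled, so she should vary them and verify that the primary sensory area's outflow reliably leads across animals.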